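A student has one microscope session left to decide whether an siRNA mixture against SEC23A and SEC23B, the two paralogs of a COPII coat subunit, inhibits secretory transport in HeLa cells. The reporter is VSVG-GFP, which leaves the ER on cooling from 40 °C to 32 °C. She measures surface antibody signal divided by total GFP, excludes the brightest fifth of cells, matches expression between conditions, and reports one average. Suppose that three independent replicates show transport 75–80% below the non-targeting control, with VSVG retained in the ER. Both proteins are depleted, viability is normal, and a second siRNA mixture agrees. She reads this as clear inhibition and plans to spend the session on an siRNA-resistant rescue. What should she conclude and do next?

A drop of 75–80% in three replicates is large, so I am looking for something that could manufacture it. The ratio would fall if knockdown inflated total GFP, but expression is matched between conditions. Excluding the brightest cells could hide a population in which heavy cargo loading behaves differently. That limits the claim to moderate expression, yet it cannot create a large difference between comparable cells. A single average could likewise conceal a mixture of blocked and unaffected cells, but a mean this low requires most of the normal transport to be lost.

What about the reagents themselves? The surface antibody might miss protein that had arrived, but the GFP independently shows VSVG sitting in the ER. The 40 °C incubation holds the reporter there by misfolding it, and also stresses the cells. However, the control receives the same treatment and exports it after cooling. Depletion could add ER stress that slows refolding, although that would still be a transport defect caused by the knockdown, and she is not claiming to have isolated the step.

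The siRNAs can also repress unintended transcripts through their seed sequences. A second mixture giving the same result makes that unlikely, and normal viability argues against general collapse. Both paralogs are depleted, and I know SEC23 is needed to build the coat that exports VSVG, so ER retention is just what I would predict.

That leaves the value of the last session. Another replicate would add little, whereas a rescue directly tests whether losing SEC23 causes the defect. Because SEC23 stimulates GTP hydrolysis by Sar1, a large excess could itself disturb export. This might make a failed rescue ambiguous, but it would not explain away a successful one or weaken her existing result.

I am confident that her reading is right. She should conclude that the mixture strongly inhibits VSVG secretory transport, with the cargo held in the ER, and spend the session on the siRNA-resistant rescue as planned.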